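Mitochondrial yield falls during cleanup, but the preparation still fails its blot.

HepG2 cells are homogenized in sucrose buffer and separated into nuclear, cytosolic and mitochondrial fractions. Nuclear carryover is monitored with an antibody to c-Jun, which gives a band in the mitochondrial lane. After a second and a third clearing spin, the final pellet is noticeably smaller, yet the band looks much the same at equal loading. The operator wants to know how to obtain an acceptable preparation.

The preparation may already be acceptable. HepG2 mitochondria contain c-Jun and Jun-D of their own, and no spin will separate the organelles from their resident proteins. Neither band can establish that nuclei are present.

1. Change the nuclear marker to histone H3 before altering anything else. This is the essential correction, so obtain the antibody if none is in stock. Do not substitute CREB, STAT3, RelA, MEF2D, estrogen receptor beta or the glucocorticoid receptor, all of which have been reported in mitochondria.
2. Use saved fractions if available. Otherwise, spin fresh homogenate for 7 minutes at about 720 × g and keep the nuclear pellet. Leave the bottom 30% of the supernatant behind, and centrifuge the rest for 12 minutes at 10,000 × g to separate mitochondria from cytosol.
3. Put an identical amount of protein, about 15–20 µg, in each lane. Stop electrophoresis with the dye front still in the gel, and preferably transfer to a 0.2 µm membrane, since H3 runs near 17 kDa and is easily lost.
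4. Detect H3, VDAC1 and tubulin. If nuclear H3 is weak, fix the blot before interpreting the other lanes.
5. Examine a long exposure. Use the mitochondria if VDAC1 is enriched, tubulin is faint and H3 is absent or only just detectable. Persistent c-Jun is no reason to reject them, and the extra spins can be dropped.
6. If H3 is readily seen in the mitochondrial lane, treat the contamination as real. Repeat the slow spin or disrupt the cells less forcefully.

Do not try to rescue c-Jun as a marker with a background correction, because its normal mitochondrial proportion is unknown. Passing this check does not exclude endoplasmic reticulum or other organelles that sediment with mitochondria, so add markers for them if they matter to the experiment.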